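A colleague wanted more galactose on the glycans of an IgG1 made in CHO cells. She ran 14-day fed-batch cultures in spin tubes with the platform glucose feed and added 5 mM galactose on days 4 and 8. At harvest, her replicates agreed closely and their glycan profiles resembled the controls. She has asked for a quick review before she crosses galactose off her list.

Most people would accept such consistent replicates and move on. However, a sugar added over full glucose can look inactive yet work when it replaces part of that glucose. She should record "inactive as a bolus" and retest, swapping 10, 21, 42 and 83% of the glucose mass for galactose at every feed from day 4. She should monitor residual glucose and choose the lowest useful share with acceptable titer. Laboratories report mixed results, and sugar ratio hasn't been separated from dose and timing, so she should also run identical galactose additions over full glucose.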